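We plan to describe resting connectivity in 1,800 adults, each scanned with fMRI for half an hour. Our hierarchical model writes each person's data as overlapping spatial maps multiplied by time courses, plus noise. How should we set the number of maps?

A mode covering distinct signals s₁ and s₂ gets one time course, roughly as₁ + bs₂, so its edges mix their relationships. Extra modes can separate them. Estimates also borrow from a group prior, however. Thus, although 100–150 modes can make connectivity far more alike across people than 25, either unmixing or shrinkage might be responsible, and likeness cannot decide.

Prediction requires individual information, making it a sensible, if unproven, criterion. Fit both scales with stochastic PROFUMO, verify that the extra modes survive, and keep whichever better predicts an unrelated trait in held-out people.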